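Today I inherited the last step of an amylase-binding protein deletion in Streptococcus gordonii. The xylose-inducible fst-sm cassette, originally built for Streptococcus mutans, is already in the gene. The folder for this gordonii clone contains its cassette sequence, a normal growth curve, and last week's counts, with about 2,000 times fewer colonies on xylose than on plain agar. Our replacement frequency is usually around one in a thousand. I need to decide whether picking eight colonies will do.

A borrowed cassette causes trouble when its strength is assumed from another species, where a single repressor residue can hide the difference between strong selection and none. These counts, however, come from the very clone I will transform, with the cassette at my locus, so I have no reason to compare variants. The expected correct fraction is 0.001/(0.001 + 1/2,000), or about two thirds, and eight colonies are plenty. I will transform alongside a no-DNA control, plate on xylose, confirm marker loss, and sequence the deletion.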